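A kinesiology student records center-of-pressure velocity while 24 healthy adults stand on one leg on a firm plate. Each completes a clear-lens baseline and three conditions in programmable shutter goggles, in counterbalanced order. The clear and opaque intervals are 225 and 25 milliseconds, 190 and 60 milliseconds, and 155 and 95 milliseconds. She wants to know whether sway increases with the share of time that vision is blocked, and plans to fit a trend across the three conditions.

**1. When is it misleading to treat goggle settings as a dose?**

Trouble arises when the clear interval stays fixed while the opaque interval lengthens. Higher settings then hide more of the scene but also flicker more slowly, so a change in sway could reflect either property, and the highest setting need not be the hardest.

**2. Does that happen here?**

It does not. Every pair of intervals adds up to 250 milliseconds, so frequency, calculated as 1 / (clear + opaque) in seconds, is always 4 Hz. The occluded fraction, opaque / (clear + opaque), rises from 10% to 24% to 38%. Her conditions are ordered amounts of occlusion at one flicker rate.

**3. How should she analyze the data?**

She should fit the trend as planned. She can express each velocity as 100 × (condition − baseline) / baseline and regress it on occluded fraction in a mixed model that accounts for repeated measurements. After the usual residual checks, she reports the slope and its confidence interval as the effect of occlusion over this range at 4 Hz.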